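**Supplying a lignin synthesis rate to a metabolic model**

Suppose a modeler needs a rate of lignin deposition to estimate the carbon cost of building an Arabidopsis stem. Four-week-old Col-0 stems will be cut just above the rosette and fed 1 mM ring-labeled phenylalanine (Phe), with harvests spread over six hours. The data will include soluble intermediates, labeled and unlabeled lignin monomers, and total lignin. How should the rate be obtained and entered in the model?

A hasty estimate would treat the stem as evenly labeled and present its average incorporation rate as that of an intact plant. Any error in those assumptions would pass straight into the carbon budget.

After six hours in 0.3 mM labeled Phe, free labeled Phe and p-coumarate are some twenty to thirty times more concentrated in the bottom 2 cm than above it. Whole-stem extracts thus dilute the signal and combine very different labeling states. That gradient is not established at 1 mM, but the base is the tissue to use for this feed as well.

A workable procedure follows.

1. Feed from 0.5 mL of medium in 1.5 mL tubes, replenishing it as needed.
2. At each harvest, rinse three times and collect the bottom 2 cm alone. Pool ten segments per replicate and record their fresh weight.
3. Prepare cell walls, determine total lignin per gram fresh weight, and measure the labeled and unlabeled monomers released from it.
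4. Scale the monomers to the whole polymer: labeled lignin = total lignin × labeled monomers / (labeled + unlabeled monomers). This treats the released monomers as representative.
5. Plot labeled lignin against time and take the slope over an approximately linear interval.

The slope describes a fed cut end. At 1 mM, most labeled pools keep rising, so the model should not treat them as being at steady state. The new lignin also differs in composition, and feeding probably speeds lignification. Multiplying this rate by the mass of an entire stem would not give a justified figure for normal growth.

Give the modeler the rate per gram of basal tissue, together with the dose and time interval, and restrict the calculated carbon cost to the bottom 2 cm of a cut stem fed 1 mM Phe.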